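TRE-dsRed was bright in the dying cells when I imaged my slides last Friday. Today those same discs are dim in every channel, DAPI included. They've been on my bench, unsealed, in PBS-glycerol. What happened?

Most likely the mount has deteriorated. Unsealed PBS-glycerol exchanges water with the air and has no antifade, and days of warmth and room light add bleaching and tissue decay. Losing DAPI too points to the slide or microscope rather than your reporter.

First, image a fresh or reliably bright slide using Friday's saved settings. If that is also dim, clean the objective and check the immersion medium, illumination, light path, pinhole and gain. If it looks normal, inspect your mounts in transmitted light. Air pockets or flattened discs indicate drying, while cloudy medium and ragged tissue suggest microbial growth or weak fixation. Also check for glycerol on top of the coverslip, which spoils the image when it meets immersion oil.

To attempt a rescue, float the coverslip off with PBS, wash the discs, restain with DAPI at 1 µg/ml for 10 to 15 minutes and remount in antifade. Bleached dsRed won't recover, but an anti-RFP antibody that recognises dsRed may still detect the protein. If the morphology is poor, dissect again.

Use Friday's images for any intensity measurements. Next time, fix for 20 minutes in fresh 4% formaldehyde, mount in Vectashield or similar, seal with nail polish and store flat in the dark at 4 °C, imaging within a few days.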